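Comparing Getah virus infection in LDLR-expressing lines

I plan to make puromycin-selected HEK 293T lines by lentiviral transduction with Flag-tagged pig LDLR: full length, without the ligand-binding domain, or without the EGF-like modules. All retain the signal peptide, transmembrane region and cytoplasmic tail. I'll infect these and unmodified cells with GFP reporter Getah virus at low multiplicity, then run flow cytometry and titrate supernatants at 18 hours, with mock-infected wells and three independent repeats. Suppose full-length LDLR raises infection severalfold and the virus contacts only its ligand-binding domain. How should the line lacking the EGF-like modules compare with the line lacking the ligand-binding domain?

I'll follow the receptor first, since it only helps the virus if it reaches the surface. Puromycin selects for the vector, and a Flag blot also counts protein left in the endoplasmic reticulum. Removing the EGF-like modules could disturb folding and strand some receptor there. However, the ligand-binding repeats fold largely independently, and LDLR can reach the surface without its EGF precursor region. Delivery would have to fall drastically to erase the benefit of overexpression.

Next, the virus has to reach those repeats. The deletion brings them nearer the membrane, which could hinder a large particle, but seven flexibly linked repeats on the remaining stalk should leave some accessible. The retained tail then allows uptake.

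In the endosome, the missing region normally helps release ligand and recycle the receptor, so more of this mutant may end up in lysosomes. Would the virus go with it? Acid triggers the virus's own E1 protein to fuse, delivering the genome while the envelope and receptor stay behind. Poor recycling should therefore mostly reduce receptor supply, which continuing synthesis partly replaces. After entry, GFP and progeny production should be similar across lines.

I expect the line lacking the EGF-like modules to give more GFP-positive cells and higher titres than the line lacking the ligand-binding domain, though possibly less than full length. The ligand-binding deletion should resemble unmodified cells, which remain infectable through endogenous routes. I'd stain intact cells for surface receptor before attributing any shortfall to the EGF-like modules themselves.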